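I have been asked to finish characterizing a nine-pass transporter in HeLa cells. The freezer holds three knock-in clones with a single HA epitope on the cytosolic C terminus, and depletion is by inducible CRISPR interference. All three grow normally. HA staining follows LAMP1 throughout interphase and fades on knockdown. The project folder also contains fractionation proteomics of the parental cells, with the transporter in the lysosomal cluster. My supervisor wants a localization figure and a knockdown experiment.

My first question is whether the molecule I am imaging travels as the native one does. I would worry if it carried a degron cassette, because those fusions can collect in the endoplasmic reticulum or Golgi while a small delivered pool keeps cells healthy. In that case I would assign location from a separate knock-in bearing just a short epitope.

Here, depletion acts on transcription, and the only addition to the protein is about 1 kDa of HA. Its location also agrees with the untagged protein's fractionation profile. I have no reason to build another line.

I will co-stain the three clones for HA and LAMP1, using parental cells to set the background. For every cell, I will divide the corrected HA signal inside the LAMP1 mask by the corrected total, then plot the values by clone beside representative images. For the knockdown, I will compare targeting and non-targeting guides under the same induction conditions and verify protein loss on a blot. The figure will describe the transporter as lysosomal.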